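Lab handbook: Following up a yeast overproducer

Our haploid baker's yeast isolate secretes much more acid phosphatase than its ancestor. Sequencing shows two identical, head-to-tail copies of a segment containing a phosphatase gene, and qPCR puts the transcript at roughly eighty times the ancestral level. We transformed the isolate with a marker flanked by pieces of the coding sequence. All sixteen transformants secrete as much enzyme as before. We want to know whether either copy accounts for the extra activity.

An eightyfold rise is far beyond the doubling expected from two copies, so one copy may supply most of the transcript. Identical copies can also yield knockouts at very unequal rates. All sixteen transformants could therefore carry the marker in the copy that hardly matters.

1. Inspect both upstream regions. The first copy usually keeps its native surroundings, while the second follows the new junction. Look there for a strongly transcribed gene pointing the same way without an intervening terminator, which could explain the excess.

2. Map every insertion before interpreting secretion. This step matters most. Pair a primer beyond the insertion site with one upstream of the duplication for the first copy, or one spanning the junction for the second. The marker lengthens the corresponding product. Finding one intact and one disrupted copy does not tell you which was hit.

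3. Confirm that the duplication survives, because recombination can collapse it.

4. Count hits per copy in about a dozen clones from separate transformations, since colonies from one culture may be siblings. If a copy is missed in n independent clones, the 95% upper bound on its share is 1 − 0.05^(1/n), or 22% for twelve.

5. Change approach if recovery is one-sided. At a true share q, a 95% chance of recovery takes ln(0.05)/ln(1 − q) clones, about 300 at 1%, and q could be zero. A homology arm specific to the missing copy's position is reasonable but unproven.

6. Test that copy indirectly. Compare reporters carrying no promoter, the native promoter, and the junction plus that promoter. Check growth, because reporter burden distorts ratios. A stronger junction signal implicates the second copy, although proving necessity requires disruption.

7. Report only the disrupted copy as dispensable at this assay's resolution. An unrecovered knockout need not be lethal. Evidence for skewed recovery is narrow and bacterial, so let your mapping decide. If both mutants appear, compare them directly.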